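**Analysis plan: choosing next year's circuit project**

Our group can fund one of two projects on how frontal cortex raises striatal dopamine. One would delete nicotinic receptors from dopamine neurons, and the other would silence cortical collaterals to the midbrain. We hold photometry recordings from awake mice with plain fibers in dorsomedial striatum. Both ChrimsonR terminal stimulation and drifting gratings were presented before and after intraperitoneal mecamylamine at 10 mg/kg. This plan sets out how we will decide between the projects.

The natural first move is to compare peaks around the injection and choose the midbrain project if the optogenetic response persists. We will not use that rule. Systemic mecamylamine can spare this response while strongly reducing visual ones, so even a convincing grating control could steer us away from a real nicotinic mechanism. The decision will rest on drug delivered at the recording site, which can remove more than half of the optogenetic response.

1. We will prepare a cohort with optofluid cannulas, allowing stimulation, photometry and infusion at one location.
2. On each drug day, we will dissolve fresh mecamylamine in sterile saline at 2 µg/µL, filter it, and load a pump-mounted 10 µL gas-tight syringe.
3. Baseline will last about 7.5 minutes, with one stimulus every 30 seconds. We will use 10 ms pulses of 625 nm light at 5.5 mW, alone or in 20 Hz trains of three and ten.
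4. We will infuse at 0.06 µL/min and repeat the recording after about 10 minutes.
5. Every mouse will receive an identical saline session on a separate day, in counterbalanced order, to capture rundown and fluid effects.
6. We will z-score each pair of recordings with a shared mean and standard deviation, then extract peaks within two seconds of stimulation.
7. For each pulse number, we will compare percent remaining, 100 × post-infusion peak / baseline peak, between drug and saline within mice.
8. Because this roughly 10 mM solution may also block NMDA receptors, we will check that evoked acetylcholine survives infusion, which has not been established.

A loss clearly exceeding that with saline, with acetylcholine preserved, will favor the receptor deletion project. A residual response will not by itself favor the midbrain project, since incomplete block or muscarinic signaling could also explain it. These settings rest on limited evidence, so we will confirm them in our first animals.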